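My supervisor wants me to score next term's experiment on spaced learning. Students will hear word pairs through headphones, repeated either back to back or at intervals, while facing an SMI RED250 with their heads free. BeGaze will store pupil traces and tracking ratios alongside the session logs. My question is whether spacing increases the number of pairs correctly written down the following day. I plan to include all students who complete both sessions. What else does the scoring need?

Head-free RED250 recordings contain long pupil gaps that BeGaze labels as blinks and leaves out of its tally of lost tracking. That is why many incomplete trials pass a ratio screen, and why a nearly perfect one can be missing about a third of one eye's signal. Gaze from that eye disappears during the same gaps. Were I measuring dilation or looking time, I would count valid raw samples and examine blink lengths throughout.

My measure, though, is the number of correct answers on paper. The words arrive through headphones, and the tracker contributes nothing to the score. A student whose pupil goes unrecorded for ten seconds still produces a complete answer sheet. Dropping that student, or that word pair, would waste good memory data.

So the scoring needs no coverage calculation and no blink exclusions. I will mark the sheets against the answer key, total the correct pairs under each repetition schedule, and run the planned comparison on everyone who completes both sessions.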